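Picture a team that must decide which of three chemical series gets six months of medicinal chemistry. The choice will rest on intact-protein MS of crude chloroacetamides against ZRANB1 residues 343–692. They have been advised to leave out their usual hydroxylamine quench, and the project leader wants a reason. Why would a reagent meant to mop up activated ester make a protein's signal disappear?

The mechanism is unsettled. The quench may destabilise the protein, or it may get in the way of detecting it. What happens is that this ZRANB1 construct loses its signal with quenched libraries, while relatives such as OTUD5 keep theirs. We have that from practical screening rather than a controlled experiment. And notice that our project leader needn't wait for an explanation, because omitting the quench works under both.

Now think about those six months. Without a protein signal, you cannot tell a good series from a bad one. Without a quench, you get your spectra, but spare ester can acylate protein amines and may flatter a compound. So you run DMSO-only and reagent-only wells, you throw out anything that labels more than once, and you judge each analogue against its own parent fragment on ZRANB1. Old percentages from quenched plates stay out of the ranking.

This team should screen all three series unquenched, purify the improved single labellers, and give the six months to the series whose purified compounds hold up best.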